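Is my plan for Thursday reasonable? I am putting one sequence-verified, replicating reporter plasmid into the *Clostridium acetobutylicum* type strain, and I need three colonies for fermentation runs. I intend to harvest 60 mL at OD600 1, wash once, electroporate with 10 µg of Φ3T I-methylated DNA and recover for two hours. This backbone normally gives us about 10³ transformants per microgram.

Yes, go ahead as planned. A late harvest becomes a problem when yield is limiting, as with libraries or non-replicating vectors. For those jobs, you would collect five times more culture at OD600 0.2–0.25 and wash twice, checking the benefit with a control plasmid because labs report mixed outcomes.

You need just three clones of a plasmid that replicates. Ten micrograms at your usual efficiency should give around ten thousand, so extra competence would buy you nothing. Plate a few dilutions, restreak well-separated colonies and confirm that they carry the plasmid.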